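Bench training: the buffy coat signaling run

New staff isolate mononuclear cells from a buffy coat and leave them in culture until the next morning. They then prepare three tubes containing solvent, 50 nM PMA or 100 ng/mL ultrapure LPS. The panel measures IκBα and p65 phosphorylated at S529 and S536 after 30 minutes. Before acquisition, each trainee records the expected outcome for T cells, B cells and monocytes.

Most trainees begin by writing "partial" for T cells with PMA, remembering that cytokine staining calls for ionomycin too. This underestimates early signaling, for which protein kinase C stimulation is enough.

1. Enter "essentially all respond" for both T and B cells under PMA. Each population should lose IκBα and gain signal at both p65 sites.
2. Enter "no robust response" for monocytes under PMA. Under LPS, mark only monocytes as responding, which explains why both tubes are needed.
3. Stimulate in a 37°C water bath, then fix with ten volumes for 10 minutes at that temperature to stop signaling promptly. Give the cells 30 minutes on ice in methanol-based buffer before blocking and staining, so antibodies can enter.
4. Compare each gate with its solvent histogram. Judge the whole peak, because a fixed cutoff undercounts responders when distributions overlap.
5. Investigate any sizable unmoved T cell subset by reviewing the PMA, warming and fixation. Absent ionomycin is an unlikely cause.
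6. Recheck these predictions if dose, timing or overnight culture changes, because they rest on few donors under one set of conditions.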